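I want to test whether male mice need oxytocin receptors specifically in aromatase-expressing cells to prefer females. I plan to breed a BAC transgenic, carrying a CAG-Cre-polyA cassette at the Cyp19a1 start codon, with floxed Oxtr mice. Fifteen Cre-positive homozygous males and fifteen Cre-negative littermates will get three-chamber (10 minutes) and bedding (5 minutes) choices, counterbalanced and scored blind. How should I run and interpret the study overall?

The obvious reading would be that, if Cre-positive males lose their preference while littermates keep it, the receptor is needed in aromatase-expressing cells. That depends on Cre acting only in those cells.

Your construct gives good reason to doubt this. CAG is a strong, broadly active promoter, so placing it at the Cyp19a1 start codon may drive Cre regardless of aromatase regulation, including in the early embryo. Even brief expression deletes Oxtr permanently in all descendant cells. Aromatase is also expressed in the gonads, including male germ cells, so a Cre-carrying parent could transmit an already deleted allele. Your experimental males could be near-global knockouts, and your controls could carry one null allele. Counterbalancing and blind scoring would reveal neither problem.

Before breeding the cohort, confirm the construct map, cross the line to a Cre reporter, and compare labelling with aromatase expression in brain and peripheral tissues. Use PCR that distinguishes wild-type, floxed and deleted alleles in aromatase-negative tissue and in Cre-negative offspring. If recombination is widespread, switch to a validated aromatase-IRES-Cre knock-in and still screen for deleted alleles. Then run both tests, comparing preference scores directly between genotypes and reporting total investigation.

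As designed, a lost preference would implicate the receptor, but you could not assign it to aromatase cells until restricted deletion is demonstrated.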